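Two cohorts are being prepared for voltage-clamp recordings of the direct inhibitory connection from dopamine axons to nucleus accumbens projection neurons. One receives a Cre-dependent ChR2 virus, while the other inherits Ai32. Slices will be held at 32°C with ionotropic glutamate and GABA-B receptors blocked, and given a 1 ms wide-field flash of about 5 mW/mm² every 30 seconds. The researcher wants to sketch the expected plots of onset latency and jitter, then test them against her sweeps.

The prediction follows from the events between the flash and the current.

1. Light first brings axons to threshold, after which conduction, release and receptor opening produce the response. Write latency as L = T + P, where T is activation time and P is the remaining pathway time.

2. Both cohorts use the same connection, so P should have the same distribution in each.

3. Reporter axons presumably carry less ChR2 and reach threshold later. A strong flash should still fire them reliably, and summation across many axons should smooth the remaining variation. The extra activation time is therefore approximately a constant, c.

4. Reporter latency becomes L + c, and its mean becomes mean(L) + c.

5. Each sweep's deviation from that mean is (L + c) − (mean(L) + c), which equals L − mean(L). The constant cancels, giving SD(L + c) = SD(L).

She should therefore draw the Ai32 latencies higher and the jitter points equally low and overlapping. Drawing greater jitter because the response is later assumes that the added delay fluctuates appreciably between trials, which a longer mean does not establish.

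To test the sketch, she should estimate c from pilot cells and measure flash-to-current onset on individual sweeps, because averaged traces conceal variability. She should plot latency against sweep number to catch drift, then calculate a mean and standard deviation for each cell. The two measures need separate Mann–Whitney tests and confidence intervals, and latencies should remain separated by expression route.

The constant delay is an approximation supported by modest evidence from one pathway, and lower expression is an inferred explanation. It may fail with near-threshold light, sparse inputs or other opsins. If jitter rises or failures appear, she should vary light power and consider polysynaptic recruitment.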